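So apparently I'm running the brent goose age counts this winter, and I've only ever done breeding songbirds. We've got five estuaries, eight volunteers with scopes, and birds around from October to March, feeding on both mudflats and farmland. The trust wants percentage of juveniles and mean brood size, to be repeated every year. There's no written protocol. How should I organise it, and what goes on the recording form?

I'd run coordinated counts in October, November and December, prioritising November, when most birds have arrived and families remain together. Train everyone first on juveniles' pale-edged wing coverts, and match your national goose scheme's methods.

- Send four pairs to cover all five estuaries over one weekend, on rising tides.
- Sample both habitats and scan right across flocks, since families favour fields and flock edges. Aim for 500 birds or more per estuary.
- Record broods separately, watching which juveniles follow which adults.
- Put date, time, observers, location, tide, habitat, visibility, race, flock size, number aged, juveniles and individual brood sizes on the form, including flocks without young.

Calculate the percentage from birds aged, weighting estuaries by population, and average only broods with young. Write down dates and viewpoints to repeat annually.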